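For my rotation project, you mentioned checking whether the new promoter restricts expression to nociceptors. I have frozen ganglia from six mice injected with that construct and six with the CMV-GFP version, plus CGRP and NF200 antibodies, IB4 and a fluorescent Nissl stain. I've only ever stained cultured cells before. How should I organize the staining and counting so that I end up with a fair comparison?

I'd run two panels on adjacent sections, with both groups in every batch and the slides coded. Use native GFP and blue Nissl in both, adding CGRP in red and IB4 in far-red for one, and NF200 for the other.

- Cut matched ganglia, such as L4, at 12 to 14 µm onto charged slides, in series so counted sections are at least 60 µm apart. Dry for an hour so they stay attached. If the tissue was frozen unfixed, ask me first, as GFP can wash out.
- Block for an hour in 5% serum with 0.3% Triton. Apply primaries overnight at 4°C in a humid box, then secondaries for two hours. Add IB4 at about 1:200 in calcium-containing buffer, and finish with Nissl at 1:100 for 20 minutes.
- Practice on spare sections, including no-primary and, ideally, uninjected controls.
- Keep imaging settings and thresholds consistent. Outline at least 300 nucleated neurons per mouse per panel before viewing GFP. Then overlay GFP, add any missed nucleated neurons and note how many per group. Very strong expression can weaken Nissl staining, so one promoter could be undercounted more than the other.

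Report the percentage of GFP cells that are CGRP or IB4 positive (specificity) and the reverse (coverage), with each mouse as one data point. Some nociceptors express NF200, so overlap there isn't automatically off-target. Compare GFP intensity too, because a weaker promoter can look falsely selective.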